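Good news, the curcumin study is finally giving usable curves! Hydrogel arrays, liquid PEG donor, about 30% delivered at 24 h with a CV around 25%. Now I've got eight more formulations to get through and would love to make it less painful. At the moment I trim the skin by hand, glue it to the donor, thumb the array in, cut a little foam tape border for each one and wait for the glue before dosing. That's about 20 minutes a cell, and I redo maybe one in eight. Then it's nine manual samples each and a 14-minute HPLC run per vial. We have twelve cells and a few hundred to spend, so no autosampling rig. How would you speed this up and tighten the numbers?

I'd batch the assembly with a simple jig, cut to five samples per cell and shorten the HPLC method. A 25% CV is already respectable for skin, so 15 to 20% is a realistic target.

- Cut skin with a hollow punch, check its thickness with callipers, and freeze the discs flat at −20 °C in one session. If you keep the foam borders, punch them in bulk too, or buy precut rings.
- Try replacing the foam with a reusable rigid steel grid, clamped under the donor chamber before dosing, over a spacer ring that gives the array room to swell. Start with both 0.5 mm thick. The right gap depends on your arrays, so pilot it against foam and check that the needles finish swollen and embedded. Avoid a loose mesh weight, which can let needles lift out, and they barely swell in neat PEG.
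- Try replacing the glue with a silicone gasket and clamp, which removes the wait and probably some rebuilds. Test three cells overnight with dyed PEG first. If they leak, keep the glue but do all twelve together so they cure at once.
- Replace your thumb with a handheld force gauge and flat tip, using about 30 N for 30 seconds on firm backing. This is probably your best purchase for reducing scatter.
- Sample at about 1, 3, 6, 8 and 24 hours, after checking that those points capture your existing curves. If you only need a ranking, 6 and 24 hours may do.
- Try a 50 to 100 mm C18 column with roughly 50:50 acetonitrile and 0.1% formic acid, detecting at 425 nm. Aim for six minutes, confirming separation from other curcuminoids and skin components. Sixty vials would then take six hours, against 25 hours for your current 108.

If you can borrow a plate reader, absorbance is quicker still for screening. Use standards in receiver fluid, include skin blanks, and compare one run against HPLC.

I'd do three runs, each containing all eight formulations, two cells of your current one as a reference, and two spares. Use one animal's skin per run where possible and rotate cell positions, then take the best two or three to six replicates.

Curcumin degrades in light and neutral buffer, which can masquerade as permeation scatter. Cover the cells in foil, collect into amber vials containing an equal volume of acidified acetonitrile, and check that spiked receiver fluid survives 24 hours warm.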